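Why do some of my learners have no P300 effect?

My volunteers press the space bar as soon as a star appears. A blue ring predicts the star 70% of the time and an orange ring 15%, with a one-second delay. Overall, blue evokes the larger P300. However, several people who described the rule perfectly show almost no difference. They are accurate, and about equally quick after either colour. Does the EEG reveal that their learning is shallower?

Best answer: The telling detail is that they are equally quick after either colour. They know the rule but apparently aren't using it. The P300 boost may occur only on trials where a person prepares, so a cautious learner can score zero on blue minus orange. Test that across your sample as follows.

Start by linking each ring to the reaction time for its star, keeping correct detections. Treat early and late trials separately, and likewise aware and unaware volunteers. Measure the parieto-occipital mean at 300–600 ms, plus the central contingent negative variation at 600–900 ms, which indexes preparation.

Now ask whether colour matters when speed is equal. For each orange trial, find an unused blue trial from the same person with a reaction time within 5 ms, preferring the nearest in the session. Average blue minus orange amplitude over pairs. Do it again allowing 10 ms, then 15 ms.

Next, ask whether speed matters when colour is equal. Divide each person's blue trials into thirds by reaction time, pair trials from the outer thirds, and average fast minus slow amplitude. Unaware volunteers serve as your alertness control.

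Compare both with the unmatched effect, using intervals that account for participants, and use cluster-based permutation tests outside those windows. A vanished colour effect together with a speed effect resembling the original points to cue use. In that case, judge learning by reports or forced choice. A colour effect at every tolerance supports sensitivity beyond speed.

Finally, confirm that reaction times overlap and are balanced after pairing. See who supplies the pairs, since people who ignore the rings will be overrepresented, and repeat without any cross-person pairs. Stars after orange are rare, so distrust individual scores.

Published findings are mixed, which is why you should check your own recordings. This analysis is also correlational and could miss a faint knowledge signal.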